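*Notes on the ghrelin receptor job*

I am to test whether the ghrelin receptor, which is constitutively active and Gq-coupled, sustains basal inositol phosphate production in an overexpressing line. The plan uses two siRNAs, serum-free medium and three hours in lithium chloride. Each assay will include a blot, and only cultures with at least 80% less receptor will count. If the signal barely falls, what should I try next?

Everyone will suspect poor transfection, but the blot requirement excludes that.

What bothers me is that I would be testing a partial loss with a long, cumulative assay. If modest activity can bring an endpoint close to its limit, a badly weakened system will finish near a healthy one. Campylobacter with impaired flagella can clump and settle like its parent when read late, although a suitable medium and an earlier reading expose the difference.

My leftover receptor could be doing what those remaining flagella do. I might dismiss it as unimportant when it actually drives the entire signal.

The viral receptor US28 gives me a concrete reason to check. It has an apparent reserve without any ligand, probably from downstream saturation. About half its signal survives a tenfold reduction, and it can signal strongly when invisible on a blot. For my receptor this is only a suspicion. I'll try a knockout, which should bring receptor-driven signal down to the parental background. I'll also titrate expression over at least a hundredfold range, plot background-subtracted signal against protein, and run a lithium time course for substrate depletion. If the curve flattens, I'll repeat the knockdown starting from expression that gives half the plateau signal.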